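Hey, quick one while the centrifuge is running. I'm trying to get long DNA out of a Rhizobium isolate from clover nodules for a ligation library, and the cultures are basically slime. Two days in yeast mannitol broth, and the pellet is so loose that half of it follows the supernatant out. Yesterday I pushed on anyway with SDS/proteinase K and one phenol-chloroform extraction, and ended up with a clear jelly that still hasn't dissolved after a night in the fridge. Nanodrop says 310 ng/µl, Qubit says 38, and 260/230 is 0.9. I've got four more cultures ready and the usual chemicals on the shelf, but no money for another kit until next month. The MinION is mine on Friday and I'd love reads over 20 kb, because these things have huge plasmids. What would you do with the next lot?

That jelly is mostly exopolysaccharide, which mannitol encourages, so trust the Qubit. I'd regrow in TY with calcium chloride at 28°C to OD600 0.5 to 0.8. If time is short, use your existing cultures with extra washes.

1. Wash cells from 5 ml twice in 1 M NaCl, then once in TE, spinning at 12,000 g for 10 minutes.
2. Lyse in 600 µl TE with 0.5% SDS, RNase A and 200 µg/ml proteinase K for an hour at 50°C.
3. Add 100 µl 5 M NaCl, then 80 µl 10% CTAB in 0.7 M NaCl. Incubate for 10 minutes at 65°C.
4. Extract gently with chloroform, phenol-chloroform, then chloroform.
5. Add 0.6 volumes isopropanol, spool, rinse in 70% ethanol and dissolve overnight in Tris.

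Without CTAB, ethanol-precipitate from 2 M NaCl. Use cut tips, and aim for Nanodrop within 1.5-fold of Qubit.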